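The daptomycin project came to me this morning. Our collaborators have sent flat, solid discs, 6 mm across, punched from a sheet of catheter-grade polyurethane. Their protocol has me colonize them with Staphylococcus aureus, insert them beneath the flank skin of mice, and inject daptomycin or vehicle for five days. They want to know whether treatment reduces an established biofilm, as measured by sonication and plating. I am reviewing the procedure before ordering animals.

My first question with a buried implant is whether the drug can get to the bacteria. Short hollow tubes are troublesome because nothing flows through them and they become packed with tissue and immune cells. The biofilm inside can be spared, making a useful antibiotic look inactive. If I had tubing, I would divide it lengthwise before inoculation and set the hollow side down against the tissue.

These discs are solid and flat, though. They have no lumen to become blocked, and their colonized surfaces already meet the tissue. I can use them as supplied and follow the ordinary procedure.

1. I will soak the discs in serum overnight, incubate them with about 10⁶ cells/mL for 90 minutes at 37°C, and rinse them. Counts from a few spares will tell me whether attachment is even.
2. Under our approved surgical protocol, I will place them in subcutaneous tunnels without overlap, in the same way for every group.
3. I will follow untreated animals to see when counts level off, and begin dosing then. Day three is my provisional guess, but that estimate comes from immunosuppressed mice and needs confirming in ours.
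4. I will run a small pilot of vehicle against a drug expected to work, so I know that the assay can detect an effect.
5. In the main experiment, I will collect discs from one group just before treatment and from the daptomycin and vehicle groups afterward.
6. After sonicating and plating, I will average log10 CFU within each mouse. The log reduction is the vehicle group mean minus the daptomycin group mean. A fall below the pretreatment level will indicate killing rather than just suppressed growth.

I will repeat the experiment on a separate occasion, and I can tell our collaborators today that their implants need no alteration.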